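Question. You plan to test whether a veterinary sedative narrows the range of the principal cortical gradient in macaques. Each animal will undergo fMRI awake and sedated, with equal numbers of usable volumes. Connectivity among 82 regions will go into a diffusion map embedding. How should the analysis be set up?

Model answer. Unequal amounts of data could bias the comparison, but the volumes are matched. Less obviously, an already small matrix will be pruned and rescaled before anything is measured. Such simplification can remove the very variation that separates two conditions.

Here the customary 10% density leaves about eight connections per region, and normalized angle similarity squeezes the resulting affinities together. These defaults can miss anaesthetic contraction, probably through lost contrast, so an active sedative might appear to leave the gradient alone.

Kernel and density therefore need wide, planned variation. Limited macaque evidence indicates that a cosine kernel or 50–90% density can detect what the defaults miss, while alpha matters little. Before comparing states, declare cosine at 10% density and alpha 0.5 as primary. Add normalized angle at 10%, 50% and 90%. Confirm that every affinity graph is connected, raising density for all scans if any fragments. Compare ranges only within identical settings, and report every variant with its standardized effect size.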